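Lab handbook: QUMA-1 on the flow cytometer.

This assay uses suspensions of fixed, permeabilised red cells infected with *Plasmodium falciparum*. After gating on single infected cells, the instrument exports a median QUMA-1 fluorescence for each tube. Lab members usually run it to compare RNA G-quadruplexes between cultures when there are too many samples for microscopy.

The usual practice is to report the median as RNA signal, but this probably counts considerable DNA too. Although RNA-selective in human cells, QUMA-1 gives much nuclear, DNase-sensitive staining in these parasites, and a cytometer pools it with everything else. The evidence is sparse and comes from imaging, so check your own samples.

1. Use stage-matched cultures, because DNA content climbs with maturation and could itself brighten cells.
2. Divide each sample among buffer, DNase (about 0.12 U/µl), RNases A and T1, double-digest and no-QUMA-1 tubes. Incubate for one hour at 37°C. This step matters most, since it identifies what the dye binds.
3. Add 1 µM QUMA-1 to the first four, with DAPI to confirm digestion. Identify infected cells with a parasite protein marker, because DNase undermines DNA-based gates.
4. Calculate (buffer − digested)/(buffer − no-QUMA-1) for each enzyme to estimate the share it removes.
5. Inspect the double digest, since leftover signal suggests nonspecific binding or unfinished digestion.
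6. Report only fluorescence that RNase removes and DNase spares as candidate RNA quadruplexes, because nothing ties the remainder to RNA.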